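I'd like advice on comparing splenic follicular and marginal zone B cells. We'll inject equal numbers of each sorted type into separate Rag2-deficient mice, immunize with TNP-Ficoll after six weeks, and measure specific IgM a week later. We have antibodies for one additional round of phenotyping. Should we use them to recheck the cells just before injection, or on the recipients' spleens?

Host antibody would ordinarily be a worry, but Rag2-deficient mice make none.

The weak point is the long, unobserved stretch after injection. However clean a starting population is, conversion or selective expansion can leave different cells doing the work by the end.

Peritoneal B1 cells can behave this way, although laboratories disagree and the mechanism is unresolved. Mice given B1a cells may later hold B1b cells too and equal the B1b group's response, so one has to count both subsets per recipient and relate IgM to each. I would suspect something comparable in your design. If follicular recipients gain marginal zone-like cells, you might overrate the follicular response.

Use the antibodies on the spleens to check. Count both phenotypes in every mouse using CD21 and CD23, keeping each result paired with its serum. Plot specific IgM against each count, within groups as well as overall, because a total B cell denominator would obscure any shift. If the groups remain distinct, compare them as planned.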